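A definition modelled on the clearest specimens will disown the less obvious ones. I keep meeting this in my reading.

One case concerns HIV antibodies. Convention demands 50% inhibition before a strain counts as sensitive, but some antibodies plateau below that on many strains. Their real activity is written down as resistance, and people go looking for other antibodies to explain what the donor's plasma does.

Another concerns ice grains sampled in space. Salty grains are identified partly by sodium, which is missing from spectra that start recording late. Most can be recognised anyway, but phosphate-rich ones probably can't, so their share reads low. The mechanisms are unrelated, but in both the mistakes pile up in one category.

Now I need to settle my own experiment.

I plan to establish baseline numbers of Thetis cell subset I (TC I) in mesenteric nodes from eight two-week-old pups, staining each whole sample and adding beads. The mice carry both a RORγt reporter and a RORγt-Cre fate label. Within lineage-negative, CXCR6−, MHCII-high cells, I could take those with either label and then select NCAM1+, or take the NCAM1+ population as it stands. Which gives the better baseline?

Accepting either label feels generous, but I'd still be insisting on one trait, and members with little of it would still fail. RORγt is my 50% line, or my sodium peak. TC I have the least of any Thetis subset, so I'd expect a low baseline. The dust analysts can restrict themselves to complete spectra, whereas my shortfall is in the cells, so I need another identifier.

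I couldn't have deduced the particulars. The reporter misses 40–50% of TC I at this age and site, and fate mapping leaves most of those unmarked. I'll therefore count every live CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ cell, labelled or not. I'll set NCAM1 against a fluorescence-minus-one control, and record each pup's total alongside its reporter-positive and reporter-negative fractions.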